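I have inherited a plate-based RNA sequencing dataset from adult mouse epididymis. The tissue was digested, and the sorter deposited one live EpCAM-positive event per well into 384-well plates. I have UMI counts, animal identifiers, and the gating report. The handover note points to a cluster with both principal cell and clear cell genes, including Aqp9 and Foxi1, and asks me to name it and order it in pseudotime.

My instinct is to equate one well with one cell, but the sorter only counted events, and nobody imaged them. Principal and clear cells share junctions, and a compact pair could pass a singlet gate. Estimated doublet rates in sorted epithelium can run to about three in ten. Using plates does nothing to separate those pairs, so pseudotime can wait.

What would a pair look like? It should resemble its two parents combined. Working mouse by mouse, I'll calculate each parent's mean normalized expression and take their midpoint. I'll see whether the cluster correlates with that midpoint at 0.99 or better, and whether either parent alone fits less well.

I also need to look for UMI and gene counts above both parents, an absence of private markers, and a concentration of DoubletFinder calls with the expectation set to 20%. Only if everything agrees will I drop it as putative doublets. I'll score cell cycle beforehand, since an Mki67-positive cluster should stay.

I don't know how well these cutoffs transfer to plates. Before proposing any name, I'll request in situ staining for both genes.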